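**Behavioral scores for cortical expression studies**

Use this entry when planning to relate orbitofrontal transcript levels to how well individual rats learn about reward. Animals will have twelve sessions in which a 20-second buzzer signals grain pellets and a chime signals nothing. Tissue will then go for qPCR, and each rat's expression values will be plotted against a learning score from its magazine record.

1. **Calculate cue differences in entries, percent time and latency.** Rats express the same discrimination in different measures, so any one alone can put a learner at the bottom of your axis.
2. **Report expression against all three, correcting for multiple tests.** Readers need to see whether an association depends on the score.
3. **Compare odd and even late trials in an earlier cohort.** If no disagreement between measures shows up in both halves, the planned score stays primary.
4. **Where it does recur, prepare a supplement.** Standardize trial-level entries, time and 20 minus latency within each rat. Take their mean and that rat's first principal component, with high values meaning more responding. Prefer the simpler mean unless the component separates buzzer from chime more cleanly. Choose before seeing expression data, so that the genes cannot steer the choice.
5. **Test learning another way while the rats are alive.** Nobody has established that the component distinguishes weak learning from response style. Put a conditioned reinforcement test on the calendar ahead of tissue collection for every animal.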